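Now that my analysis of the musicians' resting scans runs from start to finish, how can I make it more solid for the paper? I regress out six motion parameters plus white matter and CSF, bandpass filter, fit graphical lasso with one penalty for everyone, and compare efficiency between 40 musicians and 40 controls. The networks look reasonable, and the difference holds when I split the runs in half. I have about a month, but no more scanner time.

I'd spend the month showing that the difference survives matched graph density and stricter motion control. Split-half agreement is encouraging, but both confounds would appear in both halves. Keep your current result on record and write down the checks before running them.

1. Start with density, because one penalty can give people different numbers of edges, and efficiency depends heavily on that. Compare edge counts and mean absolute weights between groups. Then tune each person's penalty to reach densities of 10 to 50% in 5% steps, and test the area under the efficiency curve. Include the denser graphs because graphical lasso can remain motion sensitive at about 5 to 25%, even with density matched. Standardize the time series first and state how you handle negative edges.
2. Strengthen the denoising next, since six motion parameters usually leave artifact behind. Use 24 motion terms plus your tissue signals, censor frames above about 0.3 mm framewise displacement, and require four to five clean minutes. ICA-AROMA is the better choice if short runs leave few degrees of freedom. Report motion by group and its correlation with efficiency at each density.
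3. Check the filtering order. Regressing and filtering separately can reintroduce noise, so do both in one model, as AFNI's 3dTproject does, or filter data and regressors identically before regression.
4. Test the group effect with about 10,000 permutations, adjusting for age, sex and mean displacement, plus education and handedness if they differ. Give the effect size and confidence interval, and plot every participant.
5. In week three, vary one choice at a time, trying a second atlas, global signal regression and normalization against degree-preserving random graphs. Regress the global signal from each parcel series before fitting, since adding it as an extra node is unlikely to reduce motion effects. The benefit may vary and regression can distort group differences, so compare motion correlations with and without it. Around 100 to 200 parcels is sensible, with the lower end better for short runs. Show all the estimates in one supplementary figure, leaving the last week for writing.

If the effect keeps a similar size throughout, you have a solid association with musicianship, even if an occasional p-value crosses 0.05. If it disappears only at matched density, report a difference in estimated connection density or strength. If it disappears with better denoising, treat the original as probably motion related.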